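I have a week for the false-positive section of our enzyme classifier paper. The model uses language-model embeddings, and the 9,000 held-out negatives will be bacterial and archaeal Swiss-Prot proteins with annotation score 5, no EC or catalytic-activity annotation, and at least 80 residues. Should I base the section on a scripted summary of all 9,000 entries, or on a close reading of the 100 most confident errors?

Both options take for granted that a flagged negative is an error, yet membership in that class depends only on something not having been entered. A group assembled by omission usually contains real cases that were documented some other way, and detecting them gets counted as failure.

In your paper, enzymes among the 9,000 would tend to exaggerate the error rate, and you could end up explaining weaknesses that the model doesn't have. Reading the top 100 might uncover some, but couldn't tell you whether they are any commoner there than among unflagged proteins. Confidence alone won't separate bad labels from bad calls.

Take the script, and make it a grading of the evidence. A score of 5 with no EC or catalytic-activity annotation doesn't establish a nonenzyme. As a rough, annotation-based guide, only about three in five microbial negatives scoring 4 or 5 have support for a noncatalytic role, though the share may differ in your score-5 bacterial and archaeal set. Pull current names, families, reactions, Gene Ontology terms and cautions, and apply ordered rules blind to predictions, catching inhibitors, pseudoenzymes and noncatalytic subunits before trusting names. Sort entries into enzyme, likely enzyme, uncertain and nonenzyme, reading a sample of each to refine the rules. Then tabulate each grade's size, mean probability and fraction flagged, and give the nonenzyme rate, with and without uncertain entries, beside the overall one.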